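How much of a specimen survives the wait to be examined? I read that respiratory syncytial virus, refrigerated for use as antigen, loses most of its surface F protein's original shape within days. The protein refolds irreversibly, although antibodies that accept either shape still find it.

Thawed, unfixed human brain has similar trouble in Golgi-Cox staining, a weeks-long soak that outlines neurons. Kept warm, it digests itself, probably before the stain arrives, and few cells appear. Both materials go on changing after preparation.

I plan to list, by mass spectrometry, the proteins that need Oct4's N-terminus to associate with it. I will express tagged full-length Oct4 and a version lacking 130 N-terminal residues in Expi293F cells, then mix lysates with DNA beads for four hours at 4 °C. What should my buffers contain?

My baits will also be waiting, surrounded by working enzymes, and whatever is vulnerable dwindles in such company. If the truncation goes faster, its partners will drop off my list and seem to need the N-terminus. Ice helps the brain and fixation helps the virus, but I am already working cold and need native binding.

On thin evidence, this truncation is selectively degraded during cold binding, probably by the proteasome, which ordinary cocktails barely inhibit. I will add fresh MG-132 at 20 µg/mL, alongside the cocktail, to every lysate and binding buffer. Before booking the spectrometer, I will blot whole reactions for the tag at zero and four hours. Both baits should hold steady.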